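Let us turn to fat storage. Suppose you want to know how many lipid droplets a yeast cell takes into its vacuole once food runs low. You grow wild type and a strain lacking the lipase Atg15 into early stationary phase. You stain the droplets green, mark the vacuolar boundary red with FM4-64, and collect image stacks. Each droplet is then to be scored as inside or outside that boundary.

Your score depends on the red dye having arrived. The half-hour chase you learned for log phase is too short here, so plan on about three hours for wild type. The atg15Δ strain, like pep4Δ, is slower yet, and missing rims could make engulfed droplets look external. Give each strain its own test at three, four and five hours, pick the earliest with dependable rims, and stagger staining to keep imaging ages equal. Evidence is sparse and waiting may not solve it, so verify the boundaries by transmitted light.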